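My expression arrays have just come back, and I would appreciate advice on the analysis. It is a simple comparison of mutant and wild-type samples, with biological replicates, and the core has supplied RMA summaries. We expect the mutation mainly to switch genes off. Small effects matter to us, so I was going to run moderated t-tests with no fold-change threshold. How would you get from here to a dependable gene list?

I would add one stage ahead of the t-tests. RMA output can still be distorted in a way that depends on signal strength, and the risk seems greater when changes run mostly one way. A slight offset between genotypes is enough to make steady, unaffected genes significant. Without a fold-change threshold, they could outnumber your real findings.

Look first. Put the mutant minus wild-type difference in mean log2 expression on the vertical axis and the average on the horizontal, then overlay a lowess smoother. View each array against the reference in step 4 too. If everything hugs zero, test as planned. If you see slopes or bends, proceed as follows.

1. Strip the control probe sets from the log2 table, and count the remaining rows, N.
2. Convert each array to ranks, and find the variance of each row's ranks across both genotypes together.
3. Set aside the (N − 5000)/4 rows with the largest variance. Rank what remains and cut again, until four cuts leave 5,000. Fresh ranks matter because silenced genes displace their unaffected neighbors.
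4. For all N rows, calculate a reference r by averaging across arrays after trimming 25% at either end.
5. On each array x, form M = x − r and A = (x + r)/2. Fit a lowess curve f(A) to M, at span 0.25, through the 5,000 alone. This restriction is crucial, as an all-gene fit could absorb the losses you want to detect.
6. Interpolate f for every row, and carry x − f(A) into your tests.

Make sure the curves follow their points, especially at the extremes, and move the span toward 0.5 if intensities are unevenly covered. You should end up with flatter plots and tighter replicates. Compare hits with and without correction, since the evidence for this approach comes only from Affymetrix data and simulations. It relies on many genes staying put, so it cannot reveal a mutation that lowers every transcript equally.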